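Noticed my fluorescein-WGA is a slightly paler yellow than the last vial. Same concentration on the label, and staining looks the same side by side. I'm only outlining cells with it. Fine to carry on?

Yes, carry on. Matching staining side by side is the check that matters for outlining cells. A slightly paler stock most likely reflects a small difference between lots in the amount of fluorescein attached, since the labelled concentration refers to the protein. Fluorescein also looks paler at slightly lower pH, which stops mattering once you dilute it into your usual buffer.

Keep your current dilution, store the vial in the dark as the label directs, and note the new lot number. If the outlines ever look faint, check that your buffer or mountant is at pH 7.4 or a little above, then try a longer exposure or twice the concentration.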